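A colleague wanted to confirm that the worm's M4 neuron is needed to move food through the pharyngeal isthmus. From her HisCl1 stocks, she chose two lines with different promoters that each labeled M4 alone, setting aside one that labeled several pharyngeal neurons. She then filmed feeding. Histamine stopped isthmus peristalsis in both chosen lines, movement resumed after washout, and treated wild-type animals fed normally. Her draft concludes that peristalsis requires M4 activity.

Accept the conclusion, because two independent drivers confined to M4 each stopped the behavior. Choosing the narrowest line can mislead when the animals carry on normally, since other cells may substitute for the silenced one. That outcome would justify returning to the broader stock and asking whether sparing M4 relieves any defect. Here nothing substituted for M4, so the extra construction is unnecessary. Recovery after washout and the unaffected wild type argue against lasting damage and a general drug effect. She should report the result with expression images and both controls.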